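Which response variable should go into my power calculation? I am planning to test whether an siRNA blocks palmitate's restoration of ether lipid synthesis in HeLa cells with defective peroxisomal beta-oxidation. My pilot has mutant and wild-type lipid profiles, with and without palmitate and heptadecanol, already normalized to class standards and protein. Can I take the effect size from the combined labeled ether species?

Separate ether PE from ether PC before estimating anything. Subtract the matching no-heptadecanol background from PE(O-39:7), and take its palmitate-induced increase within the mutant as your rescue effect. Power for the fraction you expect to block, using that marker's variability.

Expect near-complete PE recovery but no PC response, so combining them adds signal with no rescue to block. Palmitate also sharply reduces wild-type ether PC labeling, which flatters recovery expressed against supplemented controls. Retain both wild-type conditions, and make PC(O-37:4) a secondary endpoint. The evidence is narrow, so confirm this split in your pilot.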